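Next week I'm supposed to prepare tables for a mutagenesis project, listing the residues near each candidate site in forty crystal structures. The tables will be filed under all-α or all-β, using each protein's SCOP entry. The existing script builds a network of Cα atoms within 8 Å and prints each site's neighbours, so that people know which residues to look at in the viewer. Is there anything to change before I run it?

These lists arise by measuring Cα distances in the deposited coordinates and keeping pairs under the threshold, so they say which residues are close, as requested. An 8 Å cutoff becomes a problem when a network's mean degree and clustering are used to tell all-α from all-β, since the classes overlap there and separate only near 5.5 Å. My classes come straight from SCOP, and nothing is inferred from network averages. I'll run the script at 8 Å as it stands and file the tables under their SCOP labels.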